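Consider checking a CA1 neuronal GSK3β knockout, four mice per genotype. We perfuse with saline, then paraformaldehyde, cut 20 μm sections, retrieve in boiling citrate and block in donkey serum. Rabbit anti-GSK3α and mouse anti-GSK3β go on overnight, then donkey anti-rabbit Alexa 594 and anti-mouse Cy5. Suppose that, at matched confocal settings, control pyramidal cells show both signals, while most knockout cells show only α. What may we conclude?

My first thought is that an anti-mouse secondary on mouse brain could bind endogenous IgG and pass for GSK3β. Donkey serum wouldn't prevent that. However, saline perfusion removes most blood IgG, little crosses an intact blood-brain barrier, and what remains tends to mark vessels and meninges. To explain this result, the background would have to fill control pyramidal cells yet vanish from most of the same cells in identically treated knockouts. I see no plausible reason for that. The β-negative cells themselves show that this secondary contributes little. Direct binding by donkey anti-rabbit is also unlikely to give a convincing neuronal pattern, and a section without primaries would show any such contribution.

Next I wonder whether the two signals are really independent, since the isoforms are closely related and Alexa 594 has an emission tail reaching into the far red. But substantial bleed-through, or recognition of α by the β antibody, would make the α-positive knockout cells look β-positive too. They don't, so neither effect is large enough to matter. The retained α also tells me that the neurons are still present and that antibodies can reach them after fixation and retrieval. A staining failure confined to β and following genotype across four mice per group is far-fetched.

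I would conclude that the knockout has worked at the protein level: GSK3β is reduced below detection in most CA1 pyramidal neurons, while GSK3α remains. The few β-positive cells probably escaped recombination, still hold residual protein or are interneurons. I'd report the fraction of α-positive pyramidal cells lacking β for each mouse, and describe α as retained, since showing that its level is unchanged would require quantification.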